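A membrane maker would naturally assume that a fresh filter is safest kept wet. Yet a coating of molybdenum disulfide and oppositely charged layers can float off in water, probably for want of close contact with its support. Brief, mild drying helps it stay. Surviving assembly doesn't guarantee surviving the next liquid.

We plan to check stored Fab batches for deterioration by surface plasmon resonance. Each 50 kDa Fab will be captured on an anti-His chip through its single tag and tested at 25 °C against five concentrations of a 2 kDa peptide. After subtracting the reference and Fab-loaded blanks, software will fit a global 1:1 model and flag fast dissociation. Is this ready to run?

This plan also trusts a lightly held layer through a further exposure, where detachment can pass for a change in the material.

| Role | Filter | Chip |
|---|---|---|
| Layer | Fresh coating | Captured Fab |
| Trigger | Immersion | Apparently, antigen binding |
| Misreading | Coating material filters poorly | Fab deteriorated |

Shedding 1% of the Fab cancels about a quarter of the peptide's maximum signal. Dissociation should then look too fast, and a sound batch could fail.

The plan needs an inspection step. Unlike peeling in water, this release seems to be provoked by antigen itself, so blanks cannot correct it. Look for downturns or negative tails that grow with concentration, and exclude reference binding. If they remain, replace the global fit. Fit association only up to the plateau, and fit dissociation separately, with an offset free to fall below zero.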